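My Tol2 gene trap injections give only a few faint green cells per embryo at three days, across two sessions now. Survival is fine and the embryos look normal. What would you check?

This may be just what a working gene trap looks like. The reporter normally lights up only when it lands in an expressed gene in the right orientation and frame, so injected embryos often show only sparse cells. Brightness alone can't tell you whether transposition worked, so I'd test that first.

Run an excision PCR on eight to ten embryos at about 10 to 24 hours, using backbone primers flanking the transposon and embryos injected without transposase as the control. A short product only with transposase means the enzyme is active. In the same session, inject a proven Tol2 construct with a ubiquitous promoter, which should give broad expression.

If either fails, check these in order:

1. The transposase mRNA may be degraded, which is likeliest if both constructs fail and both sessions used one batch. Look for a sharp band on a gel, and if in doubt make fresh capped mRNA and store single-use aliquots at -80.
2. Delivery may be late or low, which typically gives a control that varies widely between embryos. Inject about 1 nl containing 25 ng/µl each of DNA and mRNA into the cell at the one-cell stage, and calibrate the drop in oil. With survival this good, you can try up to double the dose.
3. The trap plasmid may be at fault if only the control works. Miniprep RNase can destroy the mRNA in the mix, so repurify by phenol and chloroform extraction, and sequence the plasmid to check both Tol2 ends, the splice acceptor and the reporter.

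If it's a Gal4 trap relying on a separate UAS reporter, also test those fish against a known driver, since UAS lines can silence. If the Gal4 lacks its own start codon, check the activator too. Attenuated Gal4-FF can give dim embryos and few or no lines, probably because it's too weak as a fusion at endogenous levels. Inject a Gal4-VP16 version alongside, which should give bright or widespread expression in roughly a quarter of embryos at three days. If yours is clearly dimmer, switch to Gal4-VP16 before raising founders.

Otherwise, the deciding test is the F1, so raise 50 to 100 injected fish once excision is confirmed, favoring the brightest. If excision still fails, borrow working mRNA and plasmid and swap them in one at a time.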